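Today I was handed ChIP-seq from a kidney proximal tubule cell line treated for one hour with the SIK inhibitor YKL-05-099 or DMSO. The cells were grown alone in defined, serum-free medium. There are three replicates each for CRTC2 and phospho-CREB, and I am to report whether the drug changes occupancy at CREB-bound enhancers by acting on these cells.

In a mouse, this drug can raise parathyroid hormone, which could drive phospho-CREB itself. Labs disagree about that rise, so with animals I would check serum over time and compare an unrelated inhibitor such as SK-124. But these dishes contain no parathyroid tissue, so that route is absent and I need no hormone series.

I will proceed normally, dividing drug by DMSO normalized read density at each enhancer and checking raw counts and replicate agreement. Reproducible changes can be reported as the compound acting on these cells.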